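Dear colleague,

Subtractive hybridization is meant to fish out sequences that are commoner in one sample than another. DNA strands pair up in two rounds, and prolonging the first improves the selection. It also consumes the single strands needed for the second, so in unchanged buffer you can end with nothing to amplify.

The general point is that a helpful step carries a cost, which can overtake the benefit as you push. That brings me to your plan.

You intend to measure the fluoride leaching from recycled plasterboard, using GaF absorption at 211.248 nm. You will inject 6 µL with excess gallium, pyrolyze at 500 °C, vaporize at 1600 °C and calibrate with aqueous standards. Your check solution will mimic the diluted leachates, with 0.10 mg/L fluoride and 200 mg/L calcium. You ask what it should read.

Your hot vaporization resembles that long first round, since both push one stage so far that it can starve the product of an ingredient. There the ingredient is single strands. Here it is fluorine, which calcium probably captures as CaF once the furnace is hot enough to atomize it. No analogy gives the size of the loss, but for this method it is roughly a fifth. Expect about 0.08 mg/L, and plasterboard that looks cleaner than it is.

The molecular biologist has reason to keep the long round, and rescues it with a polymer that crowds the remaining strands together. You gain nothing from the extra heat, so simply give it up. GaF forms efficiently at 1200–1300 °C, and you should go no hotter than it needs. Scan from 1000 to 1600 °C with a standard and a leachate, and choose a point just above the maximum, probably 1300 °C. Run your check solution there before any samples. It should read close to 0.10 mg/L.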